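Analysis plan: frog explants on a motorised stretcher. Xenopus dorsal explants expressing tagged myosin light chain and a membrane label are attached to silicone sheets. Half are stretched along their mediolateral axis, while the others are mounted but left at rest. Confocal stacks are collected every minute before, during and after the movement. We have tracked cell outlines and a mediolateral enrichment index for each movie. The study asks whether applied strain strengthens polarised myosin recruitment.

Our primary readouts will be each cell's polarity amplitude, regardless of direction, and its rate of change. Stretching turns junctions towards the stretch axis, so the mediolateral index can climb with no added myosin. Bringing enriched junctions from 30° off axis into line is enough to double a projected score.

1. We will match reporter dose and imaging, and synchronise recordings by stage and motor start, using a sham start for controls. Staging will be verified against an event that stretching does not affect.
2. We will plot cell elongation, cell orientation and junction orientation over time to see where geometry diverges.
3. For every cell and frame, we will fit mean junction intensity as I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from the anteroposterior axis.
4. We will compute A = √(a² + b²) cell by cell, and average afterwards. This order is essential, since averaging the coefficients lets differently oriented cells cancel and makes alignment look like strength again.
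5. We will compare A, dA/dt and mean junctional density, treating explants from separate embryos as replicates.
6. We will separately compare the absolute deviation from the mediolateral axis, using δ = ½·atan2(−b, −a), and plot A·cos2δ. An effect confined to these measures will point to reorientation.
7. Because noise inflates A, we will estimate its floor in each group by shuffling intensities among each cell's junctions.

Published findings are mixed, and stretch may truly recruit myosin in this tissue. To check, we will compare rates of length and intensity change on junctions parallel to the stretch. A faster density gain than in resting explants would support enrichment, whereas equal density despite lengthening would suggest compensation for dilution. All differences will carry confidence intervals, since a nonsignificant result leaves room for a small response.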